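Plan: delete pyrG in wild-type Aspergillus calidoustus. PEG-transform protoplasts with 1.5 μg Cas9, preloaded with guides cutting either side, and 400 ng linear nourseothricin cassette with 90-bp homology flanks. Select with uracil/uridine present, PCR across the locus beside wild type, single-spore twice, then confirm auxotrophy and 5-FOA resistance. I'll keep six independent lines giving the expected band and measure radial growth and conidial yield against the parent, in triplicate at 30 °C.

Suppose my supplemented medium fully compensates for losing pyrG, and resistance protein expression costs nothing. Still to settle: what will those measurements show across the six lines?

All six lines should match the parent in radial growth and conidial yield, within the scatter of the triplicates. The medium replaces what pyrG supplied and the marker costs nothing, so the intended edit leaves no reason for a defect. Two rounds of single-sporing should also remove any untransformed nuclei.

Could extra cassettes have landed elsewhere? This strain has intact end joining, so some lines may carry one, and the locus PCR would miss it. To alter these measurements, though, an insertion would have to disrupt something needed for normal growth or sporulation on supplemented medium. Much of the genome is noncoding, and most single genes can be lost without an obvious effect on a plate. Independent lines would also carry their insertions at different sites, so an unlucky hit would appear as one outlier and would not shift all six.

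I'll go ahead as planned, expecting growth and yield near 100% of the parental values, with no consistent difference across the set.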